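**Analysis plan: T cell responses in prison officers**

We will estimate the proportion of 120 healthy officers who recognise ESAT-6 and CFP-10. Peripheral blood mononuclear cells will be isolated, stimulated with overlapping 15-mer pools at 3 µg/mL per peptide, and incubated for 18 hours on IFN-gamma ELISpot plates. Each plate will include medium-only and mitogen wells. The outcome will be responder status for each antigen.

The peptide results will be analysed as they stand. These pools can give much less IFN-gamma than recombinant protein when diluted whole blood is cultured for seven days, a finding that varies between labs and calls for a local check in that assay. Our cells will be isolated and read overnight, conditions in which the two formats perform alike, so no protein arm is needed. We will subtract medium-only counts, exclude samples that fail their controls, apply the prespecified positivity threshold, and report each proportion with its 95% confidence interval.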